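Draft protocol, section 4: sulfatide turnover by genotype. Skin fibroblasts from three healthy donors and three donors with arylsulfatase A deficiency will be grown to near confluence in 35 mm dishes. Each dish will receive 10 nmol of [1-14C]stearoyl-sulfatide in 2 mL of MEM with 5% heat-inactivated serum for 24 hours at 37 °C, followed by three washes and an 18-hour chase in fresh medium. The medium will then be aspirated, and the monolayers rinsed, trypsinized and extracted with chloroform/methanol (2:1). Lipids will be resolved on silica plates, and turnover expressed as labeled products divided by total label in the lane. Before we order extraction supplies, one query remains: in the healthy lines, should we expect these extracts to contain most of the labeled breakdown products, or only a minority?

Let's follow the labeled carbon, which sits in the carbonyl of the stearoyl chain. Sulfatide is taken up and delivered to lysosomes, where arylsulfatase A in healthy cells removes the sulfate. That gives us labeled galactosylceramide, then labeled ceramide, and finally free labeled stearate. The water-soluble pieces released along the way, sulfate and galactose, carry no label.

Once stearate leaves the lysosome and becomes stearoyl-CoA, we have a possible leak. If it enters mitochondria, the first round of beta-oxidation removes carbon 1, and we lose it as carbon dioxide or water-soluble metabolites. But would that be its main fate? It emerges in a fibroblast supplied with glucose and, in ordinary MEM culture, glutamine, with fresh medium for the chase. Such a cell has modest demand for fat as fuel, while its acyltransferases continually draw on stearoyl-CoA to remodel membranes. We should expect some oxidation, with more of the stearate entering phosphatidylcholine and other lipids. Any label still in galactosylceramide or ceramide also remains in the lipid pool.

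Could the products leave with the medium instead? Serum albumin and lipoproteins can accept some fatty acid and phospholipid, and they have up to 42 hours to do so. However, 5% serum is a modest sink, and stearate released inside the cell is quickly trapped by activation and esterification. Fibroblasts also don't export lipid in lipoproteins as liver cells do, so we have no good reason to expect wholesale loss.

At harvest, trypsin cuts surface proteins and leaves membrane lipids with the cells. Chloroform/methanol then recovers galactosylceramide, ceramide, fatty acid and the major phospholipids well. Those phospholipid bands belong among our products, since their label had to pass through sulfatide breakdown to get there.

So we can be fairly confident, without claiming an exact percentage, that the healthy extracts will contain most of the labeled breakdown products. We can order the supplies for the extraction as drafted.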